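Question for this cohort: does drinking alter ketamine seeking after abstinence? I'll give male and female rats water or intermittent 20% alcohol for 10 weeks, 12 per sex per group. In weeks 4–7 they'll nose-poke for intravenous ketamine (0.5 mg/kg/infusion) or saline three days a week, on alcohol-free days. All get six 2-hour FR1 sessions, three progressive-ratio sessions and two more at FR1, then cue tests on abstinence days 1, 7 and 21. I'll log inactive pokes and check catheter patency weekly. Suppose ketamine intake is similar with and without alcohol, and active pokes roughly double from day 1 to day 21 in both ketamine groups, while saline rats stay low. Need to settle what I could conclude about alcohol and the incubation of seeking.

What we physically record is a nose entering a port, which can reflect drug seeking, general activity or attraction to the cue itself. If there were no incubation, we'd expect flat or falling responses across tests, because each unrewarded session provides some extinction. If the rats were merely becoming more active, or liked the cue, we'd expect inactive pokes or saline responding to climb too. Low saline responding argues against that, and our inactive pokes let us check for activation specific to ketamine-exposed rats. Repeated testing would tend to shrink a doubling, so it doesn't explain one.

Could the progressive-ratio sessions distort our starting point? They temporarily reduce the drug earned and could unsettle responding. However, every group gets the same schedule, two FR1 sessions follow, and ketamine intake is similar with and without alcohol. To manufacture our result, the disruption would have to survive those sessions and halve day 1 responding in both groups. That is unlikely, and the final FR1 records would reveal such instability.

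We should also ask whether drinking could hide a difference. Alcohol access continues through ketamine abstinence, so intoxication or early withdrawal could alter poking on a test day. That would matter if the time since access differed between tests. Keeping that interval the same on days 1, 7 and 21 deals with it, and the parallel rise in water drinkers shows that alcohol isn't needed to produce the increase.

We could conclude that ketamine seeking incubates over three weeks in both groups, and that this drinking regimen neither prevents nor detectably changes that incubation. We'd report the alcohol-by-day interaction with its interval, checking sex and absolute response levels, since equal doubling can start from different baselines. The conclusion applies to continued intermittent drinking at this ketamine dose, and it leaves room for a modest effect.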